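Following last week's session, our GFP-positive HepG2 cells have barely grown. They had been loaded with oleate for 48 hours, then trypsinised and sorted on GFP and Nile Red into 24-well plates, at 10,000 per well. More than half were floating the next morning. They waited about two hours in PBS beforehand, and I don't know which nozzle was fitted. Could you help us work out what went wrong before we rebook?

My best bet is that the cells were already dying from two hours in plain PBS, and sorting finished them off. Trypsinised, fat-loaded HepG2 cells tolerate starvation and shear poorly, and so many floating overnight suggests acute injury. Next time, harvest just before the slot and aim for under 30 minutes' wait, keeping them cool in calcium- and magnesium-free HBSS with 2% serum, 25 mM HEPES and 1 mM EDTA. Filter just before loading.

The nozzle is the next suspect, and the facility should have it logged. A 70 micron nozzle at about 70 psi is harsh for these cells, so request 100 microns at about 20 psi, or 130 if available. Add DAPI to exclude dead cells, which can still stain with Nile Red.

Sparse plating probably explains why the survivors stalled. You seeded only about 5,000 cells per square centimetre, and HepG2 cells like neighbours. Use 50,000 to 100,000 per well, or put your 10,000 into a 96-well plate. Collagen coating helps, as does collecting into medium with 20% serum. I would sort into tubes, spin at about 150 g for five minutes and plate by viable count.

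Oleate or staining toxicity is less likely, but check that the oleate was complexed to BSA and the final solvent stayed around 0.1% or below.

Before rebooking, do a mock run without the sorter. Take loaded and unloaded cells, and plate them immediately, after two hours in PBS, or after two hours in the improved buffer, each at both densities. Include a Nile Red-stained set, and compare attachment the next morning. If only the PBS cells suffer, you have your answer. If loaded cells fail even when plated immediately, halve the oleate or load for 24 hours. If everything attaches, suspect the sorter, and keep an unsorted control at the next session.

Should recovery remain poor, and Nile Red selection is dispensable, sort on GFP first, expand the cells and load them afterwards.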